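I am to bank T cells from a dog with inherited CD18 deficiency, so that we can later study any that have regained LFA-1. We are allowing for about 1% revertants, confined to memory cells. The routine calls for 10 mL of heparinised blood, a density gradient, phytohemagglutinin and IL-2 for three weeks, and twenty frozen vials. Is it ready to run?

What gives me pause is the three weeks of growth between the sample and the freezer. A bank made that way represents cells according to how many daughters they leave. Anything that merely survives gets diluted.

The cells I want are rare already, and a repaired gene tells me nothing about their capacity to divide. If they sit idle through a 100-fold expansion, my 1% turns into 0.01%. I could freeze twenty healthy vials and have almost nothing to study.

In human LFA-1 deficiency, revertant memory T cells can fail to proliferate with phytohemagglutinin or CD3/CD28 and virtually vanish as deficient cells expand. That rests on few patients, so for a dog it is only a suspicion, but it is enough to change the routine.

I will stain the fresh blood, sort positive and negative cells for direct sequencing, and freeze uncultured aliquots first. A small portion will go into a division-dye assay with counts, comparing positive and negative memory cells with a healthy dog's. Unless the positives multiply, all revertant work will use uncultured cells, with no reliance on growing even sorted ones.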